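In simulated gastric digestion, photographs of diluted, undigested mince can overpredict how much protein gel passes a sieve. Minced whey gel set at pH 3 looks mostly fine enough for a 1.5 mm mesh. Yet in a tumbled digest started at pH 3, as in the Infogest method, expect about a fifth of its nitrogen to stay behind from 30 to 90 minutes. Gel set at pH 5, with a similar mean particle size just under the mesh, passes completely. Mean size alone would wrongly suggest that they behave alike.

The pH 3 mince looks sticky and leaves clumps on the sieve, though this rests on appearance alone. A possible explanation is that fragments stick together in clumps that photographs taken after dilution and before digestion miss. Alternatively, the mean may hide oversized single fragments that erode slowly.

Whichever is right, measure passage directly. Sieve duplicate digests, including early time points, and rinse each with the same small amount of water. Express filtrate nitrogen as a percentage of that in the fresh mince, subtracting a blank for enzyme and fluids. Weigh aliquots promptly, because evaporation slightly inflates the result. Then compare passage with what your images predict.

Passage is not proteolysis. Early on, the pH 3 gel is more hydrolysed than the pH 5 gel, so measure free amino groups separately.

If passage falls short, the first thing to try is photographing undisturbed digesta in its own fluid, sizing each clump as one object. It isn't established that this predicts passage better, so check it against the sieve too. Retained material that passes after gentle dispersal suggests clumps, although handling can also break brittle fragments.

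To see whether retention depends on your method, use a reciprocating probe together with gradual acidification towards pH 2. Nearly all of the pH 3 gel then passes by 30 minutes. Stronger shear is a possible explanation, as is greater pepsin activity. Fuller passage doesn't show that the method is closer to a real stomach.

The mismatch holds for 15% whey isolate gel heat-set at pH 3 and tumbled at 20 rpm, and disappears by 120 minutes. Dispersed images correctly anticipate full passage for pH 5 gel and poor passage for coarse pH 7 mince. Other sticky gels, other meshes and chewed samples remain open, so run the comparison whenever you use images to explain sieving.

If images and sieve agree, the images suffice for those conditions and times. If they disagree, report the sieve result along with the digestion method.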